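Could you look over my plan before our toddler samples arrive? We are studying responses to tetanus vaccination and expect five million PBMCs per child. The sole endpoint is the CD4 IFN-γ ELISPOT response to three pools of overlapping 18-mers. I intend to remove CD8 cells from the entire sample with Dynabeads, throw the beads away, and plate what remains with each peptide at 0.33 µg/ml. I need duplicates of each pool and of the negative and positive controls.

Depleting a subset and discarding the beads is the standard approach, and its weakness is that usable T cells go into the bin. That matters when a small sample must provide both CD4 and CD8 results, because depleting two separate halves doubles the blood required. The remedy then is to plate the cells caught on anti-CD8 beads as the CD8 assay, at 3.3 µg/ml per peptide.

Your only endpoint is the CD4 response, so the discarded cells cost you no wells. Go ahead as you propose.

Rock the PBMCs with the beads for 20 minutes at 4°C, collect the unbound cells, and pass them over the magnet again. Confirm more than 95% CD8 depletion if you have access to a cytometer. Resuspend the cells from five million PBMCs in 1 ml, which gives your ten wells of 100 µl with none to spare. Keep your peptide dose, which is a sensible one for CD4 cells, and match the DMSO in the negative wells. After 24 hours, report background-subtracted spots per 500,000 starting PBMCs.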